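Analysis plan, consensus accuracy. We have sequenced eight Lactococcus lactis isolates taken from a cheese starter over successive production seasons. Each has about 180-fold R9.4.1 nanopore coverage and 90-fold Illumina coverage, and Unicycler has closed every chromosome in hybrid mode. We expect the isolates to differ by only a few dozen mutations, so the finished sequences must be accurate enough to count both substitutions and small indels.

Each assembly will receive one round of medaka, with the model matching our basecaller, followed by four rounds of NextPolish with the Illumina reads. Short-read polishing alone tends to leave several dozen errors, probably because many lie in repeats where short reads map ambiguously. Long reads can reach those sites. We expect medaka to raise the error count temporarily into the thousands, mostly through homopolymer indels, but NextPolish readily removes these and should leave only a handful. Accuracy will therefore be judged after NextPolish, and no intermediate sequence will be used to count mutations.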